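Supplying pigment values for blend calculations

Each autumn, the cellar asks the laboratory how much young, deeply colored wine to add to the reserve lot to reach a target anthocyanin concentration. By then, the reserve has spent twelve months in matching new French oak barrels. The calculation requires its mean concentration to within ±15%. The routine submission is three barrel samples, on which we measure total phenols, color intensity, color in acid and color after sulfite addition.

1. Do not calculate the addition from three barrels, even if their colors agree. Anthocyanins obtained by subtracting scaled sulfite-resistant color from acid color can have a between-barrel coefficient of variation (CV) of 30–50%, tenfold that of color or phenols, within one cooperage. Polymerization shrinks the remainder and magnifies its relative scatter.
2. Request about ten unpooled barrel samples and calculate each measure's CV. Typical values rest on little evidence and do not extend beyond new, medium-toast oak.
3. Run HPLC or the pH-differential assay on those same samples before expanding sampling or dropping the target. These can yield CVs of 3–10% in other wines, but nobody knows why, so verify the advantage locally.
4. Solve n = (t × CV/15)², using the 95% t value with n − 1 degrees of freedom, and round up. Expect about 26 barrels at 37% and five at 10%. Repeat readings cannot substitute, since they leave barrel differences untouched.
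5. Calculate the addition at both confidence limits, using one assay for both wines and the target, so that the cellar sees the uncertainty in liters.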